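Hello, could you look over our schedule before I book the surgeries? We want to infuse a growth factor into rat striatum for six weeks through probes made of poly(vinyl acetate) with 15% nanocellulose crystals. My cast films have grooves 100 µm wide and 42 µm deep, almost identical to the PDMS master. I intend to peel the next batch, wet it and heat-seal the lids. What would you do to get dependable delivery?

Make two changes before booking. First, press the films before peeling them. Otherwise, soaking and sealing will probably take half to three quarters of that depth. Second, order a mold with ridges about 50 µm wide, because soft 100 µm roofs can stick to the floor after implantation, even when pressed.

Vacuum-dry the castings at 60 °C for a week. Press each on its mold between PTFE sheets at 90 °C for one hour, and press the lids on their slabs. Nobody has established the pressure, so find the lowest that lets trial pieces survive bonding. Expect slightly shallower grooves.

Cool and demold, using water droplets if the film is brittle and then redrying under vacuum at 60 °C for 30 minutes. Soak both layers overnight in deionized water at 20 °C, align them and bond at 50 °C for 15 minutes.

Base your pump calculations on bonded cross-sections. Keep only probes that, when flushed with air underwater, bubble solely at their outlets. Long-term evidence is modest, so confirm delivery throughout the six weeks.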